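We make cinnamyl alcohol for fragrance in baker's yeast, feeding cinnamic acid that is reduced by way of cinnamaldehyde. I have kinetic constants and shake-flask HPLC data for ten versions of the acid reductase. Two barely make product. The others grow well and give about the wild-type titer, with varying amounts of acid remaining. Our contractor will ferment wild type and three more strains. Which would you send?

Most people would send the three fastest to use up the acid. However, cinnamaldehyde harms yeast, and higher fermenter flux can turn that speed into stalled conversion.

Drop the two failures and disregard residual acid. Rank the rest using v = kcat × S/(Km + S) at several plausible substrate concentrations. Send the slowest, even if far slower, with your highest producer and one covering the widest remaining gap in rate. Slower is not reliably better, so compare growth, acid and alcohol over time, and rerun the leader.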